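A microscopist naturally assumes that a tagged protein always seen at the centrosome, the cell's microtubule organiser, lives there. In Dictyostelium amoebae, however, overproduction can make a brief visitor look like a permanent resident.

An organoid biologist likewise expects an enzyme making the messenger cAMP to alter cell fate only from within cilia. With prolonged activation, the cytosolic control works too, possibly because production swamps the separation between compartments. Both cases suggest that excess can erase a distinction.

Exercise

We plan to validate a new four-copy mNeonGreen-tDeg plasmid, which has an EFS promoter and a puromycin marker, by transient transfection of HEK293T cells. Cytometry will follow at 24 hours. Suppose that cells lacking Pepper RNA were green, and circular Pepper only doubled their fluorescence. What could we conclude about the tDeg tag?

Solution

The tag's regulation is being judged at one imposed level of production, and a heavy supply can conceal regulation that works well. Like the lingering visitor, unbound reporter may persist where it should vanish, and like the cytosolic control, the Pepper-free sample turns positive. We could wrongly discard a sound tag.

No fault has been shown. A working tDeg reporter behaves just this way under EFS in these cells, probably because synthesis outpaces degradation. It is dark only within a window of expression. Retest under UbC, expecting a nearly dark control and roughly tenfold activation. Include an untagged reporter with the same promoter: without Pepper, a functioning tag should lower fluorescence by about 90%.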